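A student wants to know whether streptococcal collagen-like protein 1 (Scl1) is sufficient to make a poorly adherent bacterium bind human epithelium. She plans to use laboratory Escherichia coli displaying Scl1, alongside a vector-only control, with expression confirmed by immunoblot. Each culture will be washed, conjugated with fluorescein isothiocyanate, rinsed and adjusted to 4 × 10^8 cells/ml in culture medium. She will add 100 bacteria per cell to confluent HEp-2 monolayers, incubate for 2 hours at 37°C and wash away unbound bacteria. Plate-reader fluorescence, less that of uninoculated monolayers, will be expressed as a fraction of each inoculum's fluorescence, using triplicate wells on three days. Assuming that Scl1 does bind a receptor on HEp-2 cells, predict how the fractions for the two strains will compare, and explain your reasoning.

The Scl1 strain should retain the larger fraction, because receptor binding will hold it through washes that remove most control bacteria.

Fluorescein isothiocyanate reacts with surface amines, so labelling could conceivably mask the binding site. However, ordinary labelling modifies only some lysines, and each bacterium displays many Scl1 molecules, so ample binding capacity should remain. Unequal staining is corrected by dividing by each inoculum's own fluorescence, and bacterial division during the incubation creates no additional dye.

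The prediction therefore holds. Scl1-expressing bacteria should give a consistently higher fraction than the low vector-only background, indicating that Scl1 is sufficient to increase E. coli adhesion to HEp-2 cells.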